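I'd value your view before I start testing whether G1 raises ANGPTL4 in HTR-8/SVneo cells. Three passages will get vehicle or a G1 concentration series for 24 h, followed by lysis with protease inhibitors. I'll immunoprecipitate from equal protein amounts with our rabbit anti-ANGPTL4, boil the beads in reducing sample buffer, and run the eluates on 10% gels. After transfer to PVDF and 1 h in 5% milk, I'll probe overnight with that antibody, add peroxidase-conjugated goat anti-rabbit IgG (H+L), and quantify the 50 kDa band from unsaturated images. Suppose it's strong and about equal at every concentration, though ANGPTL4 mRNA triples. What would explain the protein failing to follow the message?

Before seeking a biological explanation, it helps to ask what else runs at 50 kDa. Boiling the beads in reducing buffer releases the rabbit antibody and splits it into light chains near 25 kDa and heavy chains near 50 kDa. The anti-rabbit IgG (H+L) secondary binds those heavy chains directly. A typical immunoprecipitation uses micrograms of antibody to recover perhaps nanograms of target, so the heavy chain is likely to overwhelm ANGPTL4 at that position. Because every tube receives the same amount of antibody, the band will be strong and equal whatever G1 does. Unsaturated imaging cannot separate the two signals.

A second consideration is that ANGPTL4 is secreted and cleaved. Extra protein could leave the cells, so that the lysate changes less than the mRNA. This could substantially blunt a real increase, but it can only be assessed once the band is known to be ANGPTL4.

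The likeliest explanation is therefore that the band is mostly IgG heavy chain, and the result would not show that protein fails to follow message. A mock immunoprecipitation with antibody and no lysate should give much the same band, as should a blot probed with secondary alone. The simplest remedy is to blot lysate directly. If enrichment is needed, use a conformation-specific secondary that recognises only native rabbit IgG, or detect with an anti-ANGPTL4 from another species and a cross-adsorbed secondary. Collect the conditioned medium too, and measure ANGPTL4 by ELISA normalised to cell protein, since much of any increase may appear there.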